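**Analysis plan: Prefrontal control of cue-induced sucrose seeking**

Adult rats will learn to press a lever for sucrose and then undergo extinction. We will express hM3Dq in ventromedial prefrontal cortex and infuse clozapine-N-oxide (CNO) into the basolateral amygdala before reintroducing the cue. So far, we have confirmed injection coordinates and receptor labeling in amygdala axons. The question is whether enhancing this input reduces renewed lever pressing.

Measure whether CNO raises or lowers transmission at this synapse before committing the behavioral cohort. Excitation of cell bodies by hM3Dq does not guarantee greater release from terminals. In slices of this pathway, we provisionally expect evoked responses to decline by about a third, so the intended enhancement could be partial inhibition. The mechanism is unknown, the evidence is slim, and laboratories report differing effects. Our own recordings will therefore decide.

1. We will co-express channelrhodopsin and hM3Dq, prepare channelrhodopsin-only controls in the same projection, and allow about six weeks.
2. In amygdala slices excluding prefrontal cell bodies, we will record submaximal excitatory postsynaptic currents (EPSCs) of about 100 pA at −70 mV in picrotoxin. Light pulses will come in pairs, 50 ms apart, every 30 seconds. We will not substitute c-Fos staining, because it does not report release.
3. Following five stable baseline minutes, we will apply 10 μM CNO and average the final five minutes. The primary outcome is the percentage change in the first EPSC, 100 × (CNO − baseline)/baseline, assessed with a two-sided test.
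4. We will calculate the paired-pulse ratio as the second amplitude divided by the first. A reduced first EPSC with an increased ratio will suggest diminished release. CNO must leave both measures unchanged in controls.
5. We will compare drug-free ratios between groups, in case receptor expression itself affects release.
6. **Only increased transmission will justify proceeding as an activation experiment.** Otherwise, we will consider stimulating terminals optogenetically or activating retrogradely targeted cell bodies. Either would need validation and could recruit collaterals.
7. If we proceed, we will cross hM3Dq or control virus with CNO or vehicle and test the interaction on lever pressing. We will also measure locomotion, which terminal manipulations can alter.

Our report will state the animals' sex, recording temperature, and calcium concentration, and will note that slice results do not establish the effect in vivo.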